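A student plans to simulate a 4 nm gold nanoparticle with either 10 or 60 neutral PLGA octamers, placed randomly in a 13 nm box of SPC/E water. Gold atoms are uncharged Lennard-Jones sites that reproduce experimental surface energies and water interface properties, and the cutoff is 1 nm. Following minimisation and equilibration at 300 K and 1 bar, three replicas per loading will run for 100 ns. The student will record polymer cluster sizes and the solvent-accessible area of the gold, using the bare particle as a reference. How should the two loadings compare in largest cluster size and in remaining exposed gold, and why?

My starting point is how much polymer there is relative to gold. A 4 nm particle has roughly 50 square nanometres of surface, and I estimate that a flattened octamer covers 1.5 to 2. Ten chains could cover at most about a third, whereas sixty could supply more than a monolayer. Neutral PLGA is poorly soluble and attracted to gold by dispersion, so I expect both aggregation and adsorption.

If the comparison came out wrong despite agreeing replicas, I would first suspect that the chains had clumped in water and never reached the particle. The bare reference could not reveal that. With diffusion coefficients of a few tenths of a square nanometre per nanosecond, I estimate capture times of roughly 100 ns, and longer for clusters, so some material may remain unattached. To reverse the ordering, though, sixty chains would have to cover less gold than ten. With six times as many starting near the surface, and each arriving cluster bringing several chains, that is unlikely. Incomplete relaxation mainly affects the final values.

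I also wonder about the 1 nm cutoff, which omits some attraction to the dense gold, particularly if the parameters were fitted with a longer one. That could shift adsorption strength, but it affects water as well as polymer and applies at both loadings. It is very unlikely to abolish adsorption.

I therefore expect the 60-chain system to have a much larger largest cluster, probably tens of chains, and clearly less exposed gold. The 10-chain system should form small groups or patches and leave roughly 70% or more of the gold accessible. Higher loading brings more chain encounters and more surface contacts, but coverage will probably rise less than sixfold, because additional chains increasingly pile onto other polymer.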